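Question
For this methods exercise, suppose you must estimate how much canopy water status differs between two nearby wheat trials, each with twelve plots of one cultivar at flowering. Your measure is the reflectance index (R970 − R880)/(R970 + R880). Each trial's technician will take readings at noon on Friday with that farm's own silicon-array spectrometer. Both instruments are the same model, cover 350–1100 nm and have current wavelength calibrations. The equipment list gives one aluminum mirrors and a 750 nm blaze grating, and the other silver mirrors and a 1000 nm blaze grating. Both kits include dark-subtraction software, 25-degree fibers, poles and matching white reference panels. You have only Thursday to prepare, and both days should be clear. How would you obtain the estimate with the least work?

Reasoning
Each trial has its own spectrometer, so any instrument bias will look like a difference in water status, however many plots I average. Does the white panel remove that bias? Aluminum and silver reflect differently, and the gratings differ in efficiency, but those factors multiply canopy and panel signals equally and cancel. Dark signal is subtracted, the wavelengths are calibrated and the viewing angles match, so I can drop those worries too.

What would survive is light recorded at the wrong wavelength. A grating sends second-order 485 nm light to the 970 nm position, and 440 nm light to 880 nm. Sunlight is strong in the blue, while silicon is losing sensitivity by 970 nm. An order-sorting filter would block this, but none is listed, and I cannot assume one is fitted.

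Would the leak differ between the instruments? Second-order efficiency peaks near half the blaze wavelength, so around 500 nm for one and 375 nm for the other. The 1000 nm grating is almost ideally placed to contaminate my water band. The panel reflects blue strongly and wheat absorbs it, so the reference would be inflated far more than the canopy reading. That would lower R970 and make that trial look wetter. This is only a risk, but the true difference may be small, and comparing the instruments on white panels would reveal nothing.

I could spend Thursday cross-calibrating over wheat or finding long-pass filters. But the trials are nearby, and there are only twenty-four plots. With one instrument, the leak would scale each band by nearly the same factor over both green canopies, giving an almost constant index offset that drops out of the difference. Travel adds some time, but the sun's elevation changes slowly around noon.

I am fairly confident that sharing is the cheapest sound route. On Thursday I will arrange for the 750 nm blaze kit to visit both farms. On Friday it will read one trial just before solar noon and the other just after, with the usual panel references, and I will subtract the trial means.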